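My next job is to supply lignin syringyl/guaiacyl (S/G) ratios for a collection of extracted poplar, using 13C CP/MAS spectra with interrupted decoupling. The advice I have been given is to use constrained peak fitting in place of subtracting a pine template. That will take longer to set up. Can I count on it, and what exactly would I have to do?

Yes, for this material fitting removes the shortfall that subtraction produces. Subtraction averages about half the HSQC NMR ratio and compresses the range, whereas fitted values usually fall within roughly 0.3 of HSQC, though they run high at the lowest ratios. That applies at a 50 MHz carbon frequency with 6.9 kHz spinning and a 2 ms contact, so I will match those settings where I can.

First I need a model with S at 153 ppm, G at 148.5 and 146.5 ppm, and any neighboring signals that reach into my window. The shapes will start as 90% Gaussian and 10% Lorentzian.

Starting positions and widths should come from two-dimensional spectra of 13C-enriched wood. If I cannot get those, I will try widths from softwood and my most S-rich sample, an unproven substitute that I would have to test against HSQC.

Next I will refine one representative spectrum, keeping each position within 0.1 ppm of where it began. Then comes the essential part: I lock positions, widths and shapes, and fit each spectrum with only the amplitudes free. From the fitted areas, S/G = A(153) / [A(148.5) + A(146.5)].

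I will do the whole procedure seven times, stepping the starting Gaussian fraction from 90% down to 10%, and report the mean and standard deviation. That deviation tells me how sensitive the fit is, and says nothing about its accuracy.

Since results are not the same in every lab, I will begin with a few low, middle and high spectra and process them by subtraction as well. Matching answers would not prove accuracy, but would let me use either, and I would stay with fitting. If the answers differ, I will run HSQC, itself semi-quantitative, on those samples. I will then use the closer method for the collection, or report only method-specific trends if neither is close.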